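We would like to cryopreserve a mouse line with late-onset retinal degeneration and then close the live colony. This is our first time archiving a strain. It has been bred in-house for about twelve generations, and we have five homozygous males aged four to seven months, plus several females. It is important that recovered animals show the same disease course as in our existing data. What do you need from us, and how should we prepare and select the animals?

We would freeze sperm from your males, which are a good age, and also homozygous embryos if you can breed enough females. Sperm is cheaper, but recovery with purchased females gives heterozygotes with half their genome from the supplier. After twelve generations your colony may carry background variants that affect disease course, and embryos from your own males and females preserve these best. Sperm alone is reasonable if the line has been regularly backcrossed to a defined substrain.

Please send us:

- The allele details, genotyping protocol, background substrain and pedigree, including any outcrosses.
- A recent health report and your breeding records, including litter sizes.
- A summary of onset and progression, with diet, light levels and cage position, since these can shift retinal degeneration.

To prepare the animals:

- Set up matings now, because your females may be too old to superovulate well. We would typically want 10 to 20 daughters, at three to four weeks or as young adults depending on background, possibly over several sessions.
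- Re-genotype every donor, check for rd1, rd8 and rd10, and keep frozen tissue. The rd1 assay misses rd10, so sequence Pde6b exon 13 for c.1678C>T. It may well be absent, but carriers can pass unnoticed and their homozygous descendants lose photoreceptors within weeks. A background SNP panel is worthwhile too. Tell us about unexpected alleles before breeding them out, as they may contribute to your phenotype.
- Choose two or three proven sires from families with the typical disease course, using older relatives as a guide if the males are still presymptomatic.
- House those males singly, without mating, for about a week before sperm collection. Collection is terminal, so it comes after they have sired the litters and any embryos you need.

We would aim for about 20 straws of sperm and 200 to 300 embryos, split between two storage sites. Keep the colony breeding until a test thaw has produced live pups of the right genotype, and allow four to six months overall. After recovery, compare a naturally bred generation with your existing OCT or ERG data before starting a major study.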